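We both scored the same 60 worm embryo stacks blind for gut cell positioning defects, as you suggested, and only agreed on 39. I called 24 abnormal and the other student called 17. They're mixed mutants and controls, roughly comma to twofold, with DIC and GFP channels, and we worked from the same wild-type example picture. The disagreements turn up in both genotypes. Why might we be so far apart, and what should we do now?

Most likely you are drawing the boundary of normal differently, because one picture cannot represent comma through twofold. Your numbers mean you both called 10 abnormal and 29 normal, with 14 flagged only by you and 7 only by your colleague. That gives a kappa of about 0.23, and disagreement in both directions means strictness alone cannot explain it.

1. Review the 21 disputed stacks together with genotypes hidden, sorted by stage and orientation. Clustering by stage suggests normal movements are being called defects, while clustering in rolled embryos suggests a viewing problem.
2. Check that you use the same channels, contrast and slices. I would stage by DIC and score positions through the full GFP stack.
3. Build a reference set with several wild types each at comma, 1.5-fold and twofold.
4. Write a rule specifying which cells, which landmark and how much displacement counts. Allow an unscorable category. If you include rotation of rings int2 to int4, score whether both cell boundaries have moved the same way around the gut from the dorsal and ventral midlines. Nuclei can sit dorsal and ventral in unrotated rings, so you could agree and still both miss defects. If your GFP does not outline cells, this needs new stacks with a membrane marker.
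5. Test the rule independently on 20 to 30 fresh, coded stacks, aiming for kappa above about 0.7, then recode and rescore all 60.

If agreement stays poor, restrict scoring to one stage and measure positions relative to the midline (cell boundaries for rotation, nuclei for grossly misplaced cells), using the control spread to define normal. Keep your original scores, and hold off comparing genotypes until the rule is fixed.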